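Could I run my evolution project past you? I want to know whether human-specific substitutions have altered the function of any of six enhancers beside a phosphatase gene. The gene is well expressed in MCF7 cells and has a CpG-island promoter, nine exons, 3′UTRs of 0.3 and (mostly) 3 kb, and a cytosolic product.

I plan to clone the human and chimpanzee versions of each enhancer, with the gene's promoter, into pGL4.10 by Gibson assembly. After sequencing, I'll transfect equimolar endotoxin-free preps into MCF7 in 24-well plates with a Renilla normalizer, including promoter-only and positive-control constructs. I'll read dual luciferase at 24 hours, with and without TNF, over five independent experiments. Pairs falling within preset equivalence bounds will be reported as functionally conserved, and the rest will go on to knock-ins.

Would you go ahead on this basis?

A luciferase reporter works best for enhancers that change how much RNA a promoter makes, so the question is whether these six must act that way. Using the native promoter addresses compatibility, and testing both species' sequences in one human line properly isolates the substitutions. TNF could shift Renilla expression, but that should largely cancel between alleles receiving the same treatment. Plasmids lack normal chromatin, although that is a tolerable limit for an initial screen.

The gene's two 3′UTRs matter more. The pGL4.10 transcript ends at a strong SV40 polyadenylation signal, which is a fair substitute when a gene has one efficiently used end. This gene apparently reads through its proximal site most of the time. Enhancers can influence cleavage and polyadenylation as well as initiation, so a substitution could shift the balance between short and long isoforms without changing total transcription. That would add or remove 2.7 kb of sequence capable of affecting stability, translation or localization. With the SV40 signal processing nearly every transcript, both alleles could give identical light output, and a functionally divergent pair would be dropped before the knock-ins.

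The CpG-island promoter creates a related risk, because it may already be strongly active on a plasmid. If neither allele changes its output, the pair will look equivalent without having displayed any function. The planned promoter-only construct will reveal this, provided it informs the classification.

I would go ahead with two changes. First, before excluding any pair, test it in a reporter carrying the native 3′ region, with both polyadenylation sites and their downstream elements replacing the SV40 signal, and measure short and long RNA isoforms. Second, report equivalence only for the activity measured in MCF7, calling pairs that match promoter-only in both assays uninformative. Whether these enhancers actually affect processing is uncertain, but I am fairly confident that the original design could miss such an effect and mislabel it as conservation.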